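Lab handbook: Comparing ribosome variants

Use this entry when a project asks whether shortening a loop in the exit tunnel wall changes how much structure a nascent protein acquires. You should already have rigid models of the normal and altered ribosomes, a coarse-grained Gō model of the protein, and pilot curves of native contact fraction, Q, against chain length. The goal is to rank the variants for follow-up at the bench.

Validate the time between residue additions before ranking anything. Hurried growth might seem able only to lower Q, but it can raise it, apparently by feeding in chain faster than it diffuses away. A tunnel that clears slowly could then look like one that promotes folding. Step 4 is the decisive check.

1. Tune the contact energy to reproduce the measured folding free energy. Do not increase it to hasten folding, because partly folded chains may lodge in the tunnel.

2. Multiply the real time per residue by the ratio of simulated to experimental refolding time. This gives a trial interval that corrects for the model's much faster folding.

3. Measure how long released chains take to leave each tunnel, because step 2 ignores transport. An interval much shorter than this is a warning sign, though only an approximate one.

4. Run about 30 to 50 independent trajectories at the trial interval and as many at ten times that interval. Overlay mean Q at each length, with uncertainties across trajectories, and keep the shortest interval that reproduces the slower curve. Do this for every variant, since the threshold probably depends on geometry and friction. Repeat before any speedup, as one factor of ten can introduce bias. Proteins that fold after release are not exempt.

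5. Lengthen the interval if the faster curve lies higher. The crowding explanation has little direct support and the size of the error is not predictable, so examine your own system. Look for more residues in the tunnel at matched length, loss of the excess contacts during a pause, and no excess without the ribosome.

6. Use temporarily stronger contacts to build partial structure inside the tunnel, then return to the tuned energy. If it melts promptly, low Q reflects instability rather than a lack of time to fold.

Rank the variants using only curves that pass these checks.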